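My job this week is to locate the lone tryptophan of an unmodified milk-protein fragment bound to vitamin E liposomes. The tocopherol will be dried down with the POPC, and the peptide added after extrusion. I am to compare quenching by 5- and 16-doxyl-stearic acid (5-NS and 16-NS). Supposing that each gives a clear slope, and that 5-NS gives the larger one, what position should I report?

The tocopherol catches my eye, because a peptide anchored by it can be quenched by 16-NS alone while its tryptophan still sees water. Here, though, tocopherol is just a membrane ingredient. Nothing is attached to my peptide, and both quenchers work on it, so the standard interpretation holds.

I will fit I0/I = 1 + Ksv[Q] for each probe, using its concentration in the lipid, and rank the constants. Given the larger value for 5-NS, I will report a shallow tryptophan near the interface.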